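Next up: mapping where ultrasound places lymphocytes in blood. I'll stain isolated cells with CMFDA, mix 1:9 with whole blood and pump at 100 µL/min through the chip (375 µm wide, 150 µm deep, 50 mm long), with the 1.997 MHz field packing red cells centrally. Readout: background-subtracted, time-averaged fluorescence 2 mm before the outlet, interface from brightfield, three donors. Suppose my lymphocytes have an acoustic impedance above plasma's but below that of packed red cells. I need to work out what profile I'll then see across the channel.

Let's draw a central red cell band with plasma on each side. For small contrasts, the direction of the acoustic force follows a cell's impedance relative to its surroundings. Our lymphocytes move towards the central node in plasma and away from it in packed red cells, so both paths converge on the interfaces.

Could ordinary margination produce that pattern instead? The channel holds about 2.8 µL, giving a transit of 1.7 seconds, and the wall shear rate is roughly 1,000 per second or more. White cell margination is strongest at much lower shear and in narrower vessels. It also sends cells towards the walls, so it is unlikely to create peaks tracking two internal boundaries. A field-off run would show its contribution.

If we ended up wrong despite three agreeing donors, the likelier cause would be reading a dark centre as an empty one. Packed red cells are very viscous and the force vanishes at the node, so some lymphocytes will probably stay trapped during that short transit. Haemoglobin absorbs CMFDA excitation and emission, hiding most cells deeper than a few tens of micrometres, which neither brightfield nor background subtraction corrects. That could substantially inflate a calculated interface percentage. It would not by itself create peaks above the adjacent plasma, though: evenly spread cells would give broad bright side lanes and a dark middle.

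So we should see two fluorescence peaks, one at each red cell–plasma interface, with little signal in the outer plasma and a dim centre. With a mixed haematocrit near 40% packing to roughly 70 to 85%, we expect them about 90 to 110 µm either side of the midline. They show where lymphocytes accumulate, while the fraction that gets there would need counts from collected outlet fractions.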